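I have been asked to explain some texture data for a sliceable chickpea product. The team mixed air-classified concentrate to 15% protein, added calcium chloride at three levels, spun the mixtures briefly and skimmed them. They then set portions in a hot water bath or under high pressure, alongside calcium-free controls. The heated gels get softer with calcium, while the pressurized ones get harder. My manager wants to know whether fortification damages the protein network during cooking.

I can't answer from hardness alone, because it reflects holes as well as the material around them. Calcium can turn a suspension this concentrated into a weak gel, and a storage modulus (G′) of only 10–100 Pa can hold bubbles through a brief spin. Heat merges those bubbles into voids, while pressure shrinks them. That would happen in every batch, so more replicates won't help.

What I need most is G′ and a cut face to go with each hardness value.

1. I'll test each suspension before setting. If tan δ, the loss modulus divided by G′, is below one, it may retain air.
2. I'll put the set gels on a roughened plate, find the linear range with a strain sweep, and compare G′ at 1 rad/s. Voids generally affect this less than they affect fracture.
3. I'll compress matching cores twice for hardness and cohesiveness, the second force area divided by the first.
4. I'll photograph cross-sections of every treatment. Electron micrographs cover too little area.
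5. I'll read these together. Falling hardness and cohesiveness with steady G′ and larger voids suggest defects. Falling hardness and G′ without voids make a weaker network plausible. A rise in both supports reinforcement, without proving calcium bridging.
6. If voids differ, I'll degas before gently adding calcium, remixing gently after any spin. This control is unvalidated, so I must confirm that voids decrease and then see whether hardness recovers.

Calcium chloride also lowers pH, so I'll measure that and include a pH-matched control. I'll weigh any liquid expelled during setting too, since losing a mass fraction s raises protein concentration from c to at most c/(1 − s), which could firm the pressurized gels.

Even if I find voids, their link to softness rests on visual comparison. My report should allow that coarse protein aggregation may contribute.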